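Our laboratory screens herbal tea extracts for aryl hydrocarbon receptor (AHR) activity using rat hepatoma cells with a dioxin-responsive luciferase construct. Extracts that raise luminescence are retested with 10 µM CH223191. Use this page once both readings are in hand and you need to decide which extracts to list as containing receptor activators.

Signal that survives CH223191 can still come from AHR, because the antagonist is ligand-selective. In hepatoma reporters, the true agonist SU5416 at 100 nM should stay near its full response despite a hundredfold antagonist excess.

1. Keep unblocked extracts, since they may contain similar ligands.

2. Run each extract's dilution series with and without antagonist, including 1 nM TCDD to verify blockade. Include SU5416 too, because reports of its resistance conflict and your cells may differ.

3. Classify resistant extracts using matched cells with and without AHR, because this tests dependence directly.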